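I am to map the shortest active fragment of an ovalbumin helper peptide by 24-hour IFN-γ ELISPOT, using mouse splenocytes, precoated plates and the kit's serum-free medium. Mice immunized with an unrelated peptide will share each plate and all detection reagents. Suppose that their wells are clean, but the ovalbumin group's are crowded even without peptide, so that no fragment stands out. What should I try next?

Poor washing or sticky detection antibody would be the usual suspect, but either should dirty the other group's wells too.

I notice that I'd be adding a stimulus to a mixture whose contents I don't know. If something there already does the same job, the control rises and additions seem feeble. In tobacco cell lysate, an enzyme added to load an unnatural amino acid onto transfer RNA can be omitted and product still appears, probably because the lysate's enzymes stand in.

My stand-in could be the medium. Proprietary serum-free medium can stimulate cells from a single immunization group, probably through cross-reactivity with an unidentified ingredient. I might discard active fragments and wrongly decide that these cells were still activated from the mouse.

So I'll split each animal's cells, from both groups, between kit medium and base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics. That supports a 24-hour assay without serum or albumin. Each medium gets no-peptide, irrelevant-peptide and full-length-peptide wells. If background collapses only in RPMI and the specific response survives, I'll repeat the mapping there.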